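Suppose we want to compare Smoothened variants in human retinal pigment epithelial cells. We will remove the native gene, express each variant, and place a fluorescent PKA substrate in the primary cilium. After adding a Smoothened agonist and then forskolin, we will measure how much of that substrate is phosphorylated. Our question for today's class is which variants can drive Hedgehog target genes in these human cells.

These numbers arise because forskolin raises cyclic AMP, PKA phosphorylates the substrate, and activated Smoothened opposes that phosphorylation. Notice that nothing in this chain measures a gene being transcribed.

That gap matters. In mouse fibroblasts with inducible Smoothened and the agonist SAG, the mutant W622A/R632A/R633A brings the reporter down and yet fails to induce Gli1. Another mutant, A635S, is impaired in both respects. So two receptors that fail at transcription can look different under the microscope, and picking the dim cilia could hand you an inactive receptor.

Does the same separation occur in human epithelium? That is open, and even the existing results differ between laboratories. You have to check in the cells you are using.

Take every variant, plus knockout and wild-type cells, with and without agonist. Match ciliary receptor levels, and measure both reporter phosphorylation and GLI1 mRNA. Make sure that treated wild type differs from the knockout in each assay before interpreting it. Then answer today's question from the mRNA, and report the imaging as a separate property.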